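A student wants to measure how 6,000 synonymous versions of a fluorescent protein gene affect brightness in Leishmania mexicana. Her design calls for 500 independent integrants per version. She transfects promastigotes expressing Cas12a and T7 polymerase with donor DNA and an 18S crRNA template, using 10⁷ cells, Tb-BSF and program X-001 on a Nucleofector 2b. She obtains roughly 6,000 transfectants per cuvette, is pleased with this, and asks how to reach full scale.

The telling detail is that she still uses Tb-BSF with lightly loaded cuvettes.

**Why isn't cutting enough?** Her three million integrants would take 500 pulses. Even with Cas12a, Tb-BSF is about 20-fold less efficient than Lonza's Basic Parasite Nucleofector kit.

**What should each pulse contain?** She should combine 10⁸ cells, kit reagent, and 10 µg each of donor and crRNA template in 120 µL, using kit cuvettes and X-001.

**How many will she need?** Three should suffice at about 1% efficiency. Independent confirmation of that rate is limited, so she should check it by limiting dilution.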